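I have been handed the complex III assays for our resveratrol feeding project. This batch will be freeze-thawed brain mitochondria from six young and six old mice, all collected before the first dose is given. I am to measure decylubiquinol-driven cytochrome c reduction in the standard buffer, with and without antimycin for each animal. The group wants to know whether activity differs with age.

Seeing resveratrol beside this assay makes me think about the blank. At 50 μM in disrupted mouse brain mitochondria, it lowers calculated complex III activity, apparently because the antimycin-insensitive rate goes up while the total does not fall. If I were adding it to cuvettes and saw that pattern, I would need independent evidence before calling it inhibition.

These samples, though, come from animals that have never been dosed, and the assay uses only the standard reagents. However resveratrol produces that effect, it cannot do so in tissue and cuvettes it has never reached. This is an ordinary comparison between ages, and the ordinary subtraction suits it. There is no reason to spend time on cell-free resveratrol controls or oxygen measurements for this batch.

I will take the initial linear slopes, subtract each animal's antimycin rate from its total and normalize to protein. Then I will compare young with old, counting each mouse once, and report the difference in complex III activity with its confidence interval.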